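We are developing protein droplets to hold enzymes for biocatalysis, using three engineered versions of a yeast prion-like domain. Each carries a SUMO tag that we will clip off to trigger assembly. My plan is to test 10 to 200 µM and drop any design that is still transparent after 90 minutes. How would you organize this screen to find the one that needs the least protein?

Give all three designs 12 hours in sealed chambers before rejecting any. A transparent sample at 90 minutes may yet condense: the purified prion-like domain of FUS can go about 10 hours after tag cleavage without showing droplets. Whether your yeast designs lag similarly is unsettled, so 12 hours is a starting point. Close the chambers as soon as the protease is in, keep them at 20°C, and image each series at the same elapsed time. Advance the design with the lowest apparent threshold, quoting the 12-hour incubation beside its value.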